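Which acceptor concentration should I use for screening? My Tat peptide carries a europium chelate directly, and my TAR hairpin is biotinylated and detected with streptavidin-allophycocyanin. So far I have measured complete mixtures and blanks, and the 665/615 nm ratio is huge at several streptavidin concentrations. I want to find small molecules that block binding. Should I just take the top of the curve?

First check that unlabeled Tat peptide can remove that signal. Titrate it through a tenfold excess and beyond, with an unlabeled arginine-substituted peptide alongside. The wild type should remove most of the signal, and the mutant should not. Do the same with unlabeled normal and bulge-deleted TAR. Then replace each labeled partner with its labeled mutant and look for a fall toward background.

The reason is that streptavidin can give intense, mostly nonspecific Tat-TAR signals, even when the biotin is on the RNA and streptavidin carries the acceptor. Picking the peak could simply maximize something that no inhibitor will displace.

If the checks fail, switching to a streptavidin donor is unlikely to rescue you. Try 50 nM N-terminally FLAG-tagged Tat peptide with 50 nM short 5′-Cy5 hairpin. Incubate for 30 minutes, add 2.5 nM europium anti-FLAG, and read after another 30. Expect a smaller but displaceable signal, and repeat the checks to confirm it.

The evidence here is narrow, and your linker or buffer may behave well. If your format passes, use it.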